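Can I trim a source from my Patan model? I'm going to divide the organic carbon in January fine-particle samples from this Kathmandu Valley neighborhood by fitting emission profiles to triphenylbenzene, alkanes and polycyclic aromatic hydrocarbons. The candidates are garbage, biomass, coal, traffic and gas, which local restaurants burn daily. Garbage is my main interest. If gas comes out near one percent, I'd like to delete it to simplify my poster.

Keep it in your base run. In these source-fitting models of Kathmandu Valley winter air, deleting gas raises the garbage estimate by around half, although gas itself gets just a percent or two of the carbon. Triphenylbenzene does not prevent the jump, and the fit statistics hardly register it.

Fit identical samples with and without gas, changing nothing else, and compare all the source contributions. The higher and lower garbage figures have not been ranked for accuracy, so put both on your poster if they differ by more than the model's uncertainty.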